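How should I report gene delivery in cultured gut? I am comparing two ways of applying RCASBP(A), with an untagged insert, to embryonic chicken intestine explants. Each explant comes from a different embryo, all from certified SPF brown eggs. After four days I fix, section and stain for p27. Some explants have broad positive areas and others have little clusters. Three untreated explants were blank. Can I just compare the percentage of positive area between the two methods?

I would restain first, because some of that area may have nothing to do with delivery. Nearly all chickens carry endogenous proviruses, and some of these make Gag proteins, including p27, without releasing virus. SPF certification does not exclude them. The staining can form broad domains or tiny clusters, and it varies between embryos in one flock.

Your blanks therefore speak only for their own donors. If a fraction p of embryos is positive, n controls all come up negative with probability (1−p)^n. Supposing a third are positive, three controls miss it about 30% of the time. Adding p19 will not help, since it is expressed with p27. Nor will genomic PCR, since nearly all embryos carry the p27 region whether they stain or not.

Measure the envelope instead. Your vector is subgroup A, while the endogenous loci are subgroup E.

1. Obtain chicken polyclonal antiserum specific to subgroup A envelope.
2. Titrate it on known infected and untreated gut, starting at 1:5000. Incubate paraformaldehyde-fixed cryosections overnight at 4°C and detect with fluorescent anti-chicken IgY.
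3. Include a secondary-only slide, because the tissue may contain its own IgY.
4. Stain about every fifth section of additional untreated guts for Gag. Any positive tissue is your best specificity control, and its adjacent sections should be envelope-negative.
5. If you cannot get a suitable antiserum, use an in situ probe against the subgroup-specific regions of gp85.
6. Divide envelope-positive area by total tissue area for each explant, and compare the methods on that figure. Check expression of the insert separately.

The evidence on endogenous staining comes from White Leghorn heads, so its frequency in your breed and tissue is unknown. Support for the anti-A antiserum is also thin and unpublished, which is why steps 2 to 4 matter.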